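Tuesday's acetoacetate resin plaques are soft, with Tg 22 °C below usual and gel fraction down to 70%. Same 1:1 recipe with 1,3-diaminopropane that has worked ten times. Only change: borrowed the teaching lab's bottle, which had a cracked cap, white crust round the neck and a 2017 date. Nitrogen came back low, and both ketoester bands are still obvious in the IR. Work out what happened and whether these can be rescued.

The diamine had almost certainly absorbed water and carbon dioxide through the cracked cap, and the crust is its carbamate or carbonate salt. You weighed out less amine than you thought, which explains the low nitrogen, unreacted ketoester and incomplete network. Rescue is plausible because those groups are still available.

- Estimate the shortfall from the nitrogen result against a good plaque. If it is 80% of normal, add roughly 20% of the original charge, using fresh diamine.
- Try an offcut first. Swell it overnight in a closed jar with the missing amine in a little THF, evaporate slowly, then vacuum dry and run your usual cure. Keep the soluble fraction in, since it is part of your resin.
- For thick plaques, grind, mix in the amine, let it react in a sealed container, then dry and hot press. This distributes it more evenly.

Heat alone may free some amine from the salt, but it can't replace what was never added. You've succeeded if the ketoester bands, Tg and gel fraction match a good batch.

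For reportable mechanical data I'd recast with a fresh bottle, which also confirms the diagnosis, since repaired plaques have a different history. Tell the teaching lab so they can replace theirs, and store yours tightly capped under nitrogen.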